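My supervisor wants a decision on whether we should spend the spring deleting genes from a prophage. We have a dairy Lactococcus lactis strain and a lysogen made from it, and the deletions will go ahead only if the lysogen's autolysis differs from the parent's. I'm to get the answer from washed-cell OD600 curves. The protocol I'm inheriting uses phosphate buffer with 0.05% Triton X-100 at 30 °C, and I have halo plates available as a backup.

A negative result will cancel the project, so I need to think about what this assay could miss. Lactococci that differ in prophage content can look identical in Triton and on halo plates, yet lyse at different rates in plain buffer at 37 °C. I don't know that our background does this, but I should look before calling the pair alike. Removing the detergent while staying at 30 °C might just give me two nearly flat curves, so I'll vary both factors.

I'll start at least three independent cultures of each strain in M17 with 0.5% glucose and take them at an OD600 of 0.6. After a 15-minute spin at 5,000 × g and 4 °C, they get one wash in 50 mM potassium phosphate, pH 7.0. I'll bring each to an OD600 of 0.7 in that buffer, with and without 0.05% Triton, and set up plates at 30 and 37 °C. If reader time runs short, plain buffer at 37 °C takes priority.

I'll read every 15 minutes, subtract the blanks, and compute percentage lysis as 100 × (1 − reading at time t / reading at time zero). Each comparison stays within one condition, and a gap has to stand out from the differences among replicate cultures.

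If both strains hardly lyse, I'll run longer before deciding. If they lyse clearly and equally, including in warm plain buffer, I'll report no difference under these conditions and advise against the deletions. If they differ even in Triton, the inherited assay will do for scoring mutants.

If only plain buffer separates them, I'll note which strain the detergent shifts before suggesting any mechanism. I'll then recommend going ahead, beginning with an independent removal of the prophage to test whether it is responsible, and I'll score every deletion in the condition that revealed the gap.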